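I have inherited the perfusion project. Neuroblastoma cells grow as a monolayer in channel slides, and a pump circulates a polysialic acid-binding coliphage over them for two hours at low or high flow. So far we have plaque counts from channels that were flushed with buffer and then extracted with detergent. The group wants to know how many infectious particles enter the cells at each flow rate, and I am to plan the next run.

Each plaque comes from a particle that was either inside a cell or still attached to its surface when the detergent arrived. Flushing leaves receptor-bound phage in place. If that pool is a hundred times the internal one, even 99% removal leaves my answer twice too high.

I could pump in pH 2.2 glycine, but it can injure the monolayer while leaving phage attached, and gentler acid is unlikely to remove more. Proteases only partly inactivate such a tough particle. What I need is free receptor to occupy its binding sites so that it washes out intact.

I will run paired channels at each flow rate, exchanging the whole channel volume at every step.

1. I rinse twice with medium.
2. I give three five-minute incubations at 37 °C in 5% CO₂, each in fresh medium with 1 mg/mL polysialic acid (colominic acid sodium salt). Everything depends on this step.
3. I rinse five times with PBS and fix any imaging channels in 4% paraformaldehyde.
4. I briefly trypsinize the rest, collect the cells at 400 × g for four minutes, and wash them twice in PBS.
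5. I give one pellet per pair 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, for an hour at room temperature, vortexing ten seconds before and after. Its partner gets the same handling without lysis.
6. I titer both and take lysed PFU minus unlysed PFU as internalized phage.

Unless the unlysed count is comparatively small, I must repeat with more competitor or extra rounds. Support for this approach comes from one phage and one cell line, so I will check that channels loaded at 4 °C strip to background, that fluorescent phage remains only in vesicles, and that my stock survives an hour in the detergent. My figures will cover only phage that is still infectious, including any that entered during the fifteen warm minutes of stripping.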